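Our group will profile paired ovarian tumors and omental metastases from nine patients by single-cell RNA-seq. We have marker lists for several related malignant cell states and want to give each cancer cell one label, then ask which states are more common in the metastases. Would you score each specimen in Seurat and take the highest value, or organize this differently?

Seurat's scores aren't reliably comparable across signatures, so taking the highest can merge related states under one label. Use Adjusted Neighborhood Scoring (ANS), which subtracts controls matched to each marker's average expression and labels ovarian cancer states more accurately. Even so, expect balanced accuracy of only about 60%, which makes small site differences hard to trust. Pool the malignant cells from all eighteen specimens, score them in one ANS run, assign each cell its top state, and compare primary and metastatic proportions within each patient.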